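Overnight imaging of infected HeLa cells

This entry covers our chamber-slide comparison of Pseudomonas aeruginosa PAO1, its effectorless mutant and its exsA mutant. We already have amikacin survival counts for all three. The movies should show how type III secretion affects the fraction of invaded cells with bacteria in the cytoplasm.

1. Label PAO1 and the effectorless mutant with a type III secretion promoter driving GFP. Inducing pBAD-GFP with arabinose can suppress secretion and spread, making wild type look like the exsA mutant.
2. Reserve pBAD-GFP for the exsA mutant, because it cannot activate the reporter. Add 1% L-arabinose to its wells at 3.5 hours, following amikacin at 3 hours, so that only survivors light up.
3. Record reporter results as describing bacteria that express the secretion system, because vacuolar bacteria that leave it off go unseen.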